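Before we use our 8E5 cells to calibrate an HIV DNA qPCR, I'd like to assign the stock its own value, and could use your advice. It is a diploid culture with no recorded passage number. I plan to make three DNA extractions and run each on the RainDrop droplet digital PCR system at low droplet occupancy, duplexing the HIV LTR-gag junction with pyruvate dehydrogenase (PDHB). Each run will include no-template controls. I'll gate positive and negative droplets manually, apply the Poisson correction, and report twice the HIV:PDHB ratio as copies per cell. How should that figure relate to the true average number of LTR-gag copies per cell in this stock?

Your cells started with one provirus each, but over an unknown number of passages, descendants that lost it may have taken over part of the culture. That could lower the average substantially, but it is a real change, and exactly what you are measuring. After lysis, both targets go through the same extraction and partitioning, so losses largely cancel. The LTR-gag junction occurs only once per provirus, so the second LTR adds nothing.

Could the cells also have gained PDHB copies? Three per cell throughout would make your figure a third too low, while a gain in a tenth of the cells would shift it by only about 5%. A large error needs a widespread gain at that particular locus, and with a diploid culture you have no reason to expect one. Cells caught in S phase may have copied one locus before the other, but that effect should also be small.

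Twice the HIV:PDHB ratio should therefore closely estimate the true average, within ordinary counting and gating error. If it comes out below one, even well below, read that as proviral loss. Use the measured value for your calibrator, aliquot that same DNA, and reassign it if you expand the cells further.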